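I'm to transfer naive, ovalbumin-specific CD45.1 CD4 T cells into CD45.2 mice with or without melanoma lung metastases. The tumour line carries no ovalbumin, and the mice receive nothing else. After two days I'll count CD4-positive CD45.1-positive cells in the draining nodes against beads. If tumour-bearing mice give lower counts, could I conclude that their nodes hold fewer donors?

My count requires a marker, and any such requirement misses true cases that lack it. Drug modellers meet this when they keep only receptor models with the familiar ligand pose and discard what may be their best screener.

For that to hurt me, some donors must lack CD4. Activated tumour-specific cells can yield many such donors in tumour tissue, so a CD4 gate understates numbers and killing while overstating cytokine co-production. Those experiments need the congenic gate first.

But my cells go in naive and have no antigen to meet. Resting CD4 T cells keep their CD4. I'll gate as planned and read a reproducible drop as fewer donors in those nodes.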